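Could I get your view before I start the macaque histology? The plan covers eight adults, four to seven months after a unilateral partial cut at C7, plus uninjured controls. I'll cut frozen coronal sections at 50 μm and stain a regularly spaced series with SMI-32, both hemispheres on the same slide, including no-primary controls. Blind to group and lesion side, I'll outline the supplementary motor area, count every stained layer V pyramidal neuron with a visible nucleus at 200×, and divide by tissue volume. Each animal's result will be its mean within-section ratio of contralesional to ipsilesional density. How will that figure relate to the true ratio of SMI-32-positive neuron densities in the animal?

Since you're taking a ratio, any error that scales both sides equally drops out, so I'm looking for something that treats the hemispheres differently.

Is the opposite hemisphere a safe reference? Staining varies between sections and animals, but the two supplementary motor areas face each other across the midline, in the same section, with the same fixation and antibody exposure. A patch of uneven staining would have to favour one side throughout the series to survive averaging, and I see no reason it should. The area's borders are somewhat subjective, but you're outlining blind, so those errors shouldn't follow the lesion. Natural asymmetry could exist, though that would be part of the animal's true ratio, and your uninjured controls will show how far from one it normally falls.

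Then there's the counting. Taking every visible nucleus overcounts, because nuclei cut at the section surfaces are included. With 50 μm sections and nuclei roughly 12 μm across, the factor is about 62/50, or 1.24. That applies to both sides, however. Even if injury shrank nuclei by 10% on one side, its factor would become about 1.22, shifting the ratio by only 2%. Tissue shrinkage and incomplete antibody penetration should likewise be shared, and counting all eligible cells in a regular series should keep sampling noise modest.

What about neurons that lose their staining after injury? They would be real losses from the SMI-32-positive population, which is the quantity you've asked about, so the count would register them correctly.

I'd go ahead as planned. Your figure should closely approximate each animal's true contralesional-to-ipsilesional ratio of SMI-32-positive neuron densities, with some sampling scatter and probably no more than a few percent of bias. A value of 0.8 would mean about 20% lower density on the contralesional side.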